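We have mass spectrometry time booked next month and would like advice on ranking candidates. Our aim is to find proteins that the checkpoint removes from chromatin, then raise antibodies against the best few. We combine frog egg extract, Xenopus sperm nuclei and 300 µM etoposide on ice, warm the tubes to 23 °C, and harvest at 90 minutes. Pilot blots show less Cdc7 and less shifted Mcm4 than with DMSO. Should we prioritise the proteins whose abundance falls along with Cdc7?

Your etoposide is already in the tube when the sperm begin to decondense. It will trap topoisomerase II on that chromatin, keep the nuclei small and reduce Cdc7 binding without any help from the checkpoint. Proteins that follow Cdc7 could simply need nuclear assembly or import, so that ranking could waste your antibodies. Settle the sample preparation first.

1. Let the sperm form nuclei at 23 °C before treatment. Inspect them by microscopy and add etoposide or DMSO at around 30 minutes, adjusting to the batch because replication follows shortly.
2. Before the booking, try dosing at 0, 15 and 30 minutes, with and without 5 mM caffeine. Harvest all conditions at 40, 60 and 90 minutes from the start of incubation.
3. Record nuclear size and blot for topoisomerase II, Cdc7, PP1 and Mcm4. Choose a dosing time that gives full-sized nuclei and less trapped topoisomerase, and verify that a checkpoint marker such as phospho-Chk1 still rises.
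4. Score Mcm4 by dividing its band into equal top and bottom halves and taking 100 × top / total. Do not reject late dosing because the shift survives. Cdc7 ordinarily outpaces checkpoint-recruited PP1, and your pilot's loss probably required both reduced Cdc7 and increased dephosphorylation.
5. Submit late-dosed and DMSO samples, each with and without caffeine, from independent extracts.
6. Rank proteins that fall after late dosing and recover with caffeine. Judge each individually, because the Mcm4 shift can recover while Cdc7 remains low. Recovery establishes a need for the checkpoint, though other conditions may also be required.

Experience differs between laboratories, and the timing advice rests on qualitative evidence. Poor assembly is also only the inferred cause of Cdc7 loss. Use the small blotting run to check the pattern in your extracts before committing instrument time.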